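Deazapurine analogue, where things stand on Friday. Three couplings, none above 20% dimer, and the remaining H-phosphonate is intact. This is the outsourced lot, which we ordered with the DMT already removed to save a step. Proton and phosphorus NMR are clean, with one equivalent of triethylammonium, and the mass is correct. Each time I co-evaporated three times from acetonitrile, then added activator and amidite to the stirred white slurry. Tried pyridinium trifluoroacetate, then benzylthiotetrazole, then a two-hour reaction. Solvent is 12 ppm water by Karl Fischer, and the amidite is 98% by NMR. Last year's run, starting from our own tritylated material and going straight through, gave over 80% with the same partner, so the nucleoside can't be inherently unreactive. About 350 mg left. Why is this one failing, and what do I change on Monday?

The white slurry is the likeliest problem: your triethylammonium salt barely dissolves in acetonitrile, and changing activator won't fix that. Last year's acid detritylation and pyridine quench probably left the nucleotide in a more soluble form, along with a pyridinium salt to activate the amidite. Buying it deprotected removed that treatment.

On Monday, try these on 20 mg portions, adding amidite only once the solution is clear:

- First, recreate last year's conditions, even with no DMT to remove. Use your old quantities, or dissolve the salt in dichloromethane (12 mL per mmol) and add an equal volume of 6% dichloroacetic acid in dichloromethane and 10 equivalents of water. Stir for 10 minutes, then add 18 equivalents of pyridine. Evaporate, co-evaporate three times from dry acetonitrile, and couple at about 0.1 M with no added activator. Don't wash or column the residue, which could remove the pyridinium salt or restore the triethylammonium form.
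- Alongside it, as a less certain alternative, co-evaporate a portion from dry pyridine, dissolve it in minimal dry, amine-free DMF, and add 2 equivalents of pyridinium trifluoroacetate.

Give each 2 equivalents of amidite, since trace water matters at this scale, and check by phosphorus NMR after 15 minutes. Phosphite near 140 ppm indicates coupling, which you can quantify by HPLC of an oxidized sample.

If a clear solution still fails, strong peaks around 8 and 14 ppm suggest water carried in by the solid, which co-evaporating a slurry removes poorly, so dry it again from pyridine solution. Surviving amidite near 149 ppm calls for more activator or time.

If neither portion dissolves, exchange to the tetrabutylammonium salt. Keep the three failed mixtures too, because their intact H-phosphonate should be recoverable on C18.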